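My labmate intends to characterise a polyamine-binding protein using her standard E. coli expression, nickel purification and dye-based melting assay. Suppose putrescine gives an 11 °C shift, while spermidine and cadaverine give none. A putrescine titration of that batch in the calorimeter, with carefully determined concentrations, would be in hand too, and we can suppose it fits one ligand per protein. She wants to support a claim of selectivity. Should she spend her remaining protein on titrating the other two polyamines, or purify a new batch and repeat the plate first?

She should titrate the other two polyamines. The result that would call her preparation into question is a screen in which nothing responds. Tight binders of everyday metabolites can behave that way after routine purification and then shift strongly after exhaustive dialysis, perhaps because host ligand or an interfering contaminant has been removed. The evidence for this is limited, largely to one arginine-binding protein, but it is enough to warrant four well-agitated dialyses and a retest before accepting an entirely blank plate.

Here the protein gives a large putrescine shift, and calorimetry confirms binding at a ratio of one. With reliable concentrations, that shows the sites are essentially all available. Ordinary purification has been sufficient, and more cleaning would add little.

The flat spermidine and cadaverine wells therefore suggest real selectivity. Repeating them with new protein would say little about affinity, for which melting shifts are a poor guide. She should keep the current batch, titrate both compounds under the conditions used for putrescine, and base her claim on those measurements.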